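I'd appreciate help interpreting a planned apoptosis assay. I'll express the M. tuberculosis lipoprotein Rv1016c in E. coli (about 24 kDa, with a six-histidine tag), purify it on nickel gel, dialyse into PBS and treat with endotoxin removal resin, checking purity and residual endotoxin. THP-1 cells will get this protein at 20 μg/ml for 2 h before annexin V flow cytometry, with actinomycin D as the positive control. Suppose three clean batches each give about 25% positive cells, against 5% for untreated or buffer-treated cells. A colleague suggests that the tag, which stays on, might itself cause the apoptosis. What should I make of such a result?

I'd first work out how much tag the cells would see. At 20 μg/ml, a 24 kDa protein is about 0.8 μM, giving about 5 μM of tag histidine residues, against roughly 100 μM free histidine in RPMI. A run of six does bind metals better than free histidine, but it is mostly uncharged at culture pH and lacks the hydrophobic character of membrane-damaging peptides. To affect an extra fifth of the cells in two hours, it would have to be a potent cytotoxin, which is implausible for a tag routinely left on proteins added to cultures.

Could it carry nickel in? Even one ion per protein would supply under 1 μM, whereas nickel toxicity generally takes roughly a hundred times that and longer exposure. Residual endotoxin is similarly unconvincing, because the batches are checked and trace LPS is a poor trigger of such rapid THP-1 death.

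I would also remember that annexin V enters and stains leaky cells, so a viability dye in the same tube is useful for distinguishing early apoptosis from membrane damage.

I would read 25% against 5%, across three clean batches with an inactive buffer control, as good evidence that recombinant Rv1016c induces the response, most likely apoptosis, under these conditions. The tag is very unlikely to explain it, and I would not remake the protein to remove it. An unrelated His-tagged protein at equal molarity could reassure your colleague, but confirming caspase activation would teach you more.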